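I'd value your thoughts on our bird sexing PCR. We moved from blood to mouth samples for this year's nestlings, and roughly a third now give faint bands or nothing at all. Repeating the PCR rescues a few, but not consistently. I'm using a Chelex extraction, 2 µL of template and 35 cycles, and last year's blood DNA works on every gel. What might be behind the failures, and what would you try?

Your mouth samples probably contain too little DNA. Bird blood has nucleated red cells, so it's far richer, and rescue on some repeats is typical of borderline template. Inhibitors from food, which Chelex leaves behind, come second.

Run a few failures with 5 µL, 2 µL and a 1:5 dilution. If more template helps, use that with 40 cycles. If dilution helps, add BSA at 0.4 µg/µL or clean up on a column. Avoid transferring beads, which inhibit PCR.

For new samples, roll a small flocked swab against the inner cheek for 10 to 15 seconds, then extract in just enough Chelex to cover it, with proteinase K. Pin feathers or blood are the fallback.

Repeat any faint male calls, because a dropped W band makes a female look male.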